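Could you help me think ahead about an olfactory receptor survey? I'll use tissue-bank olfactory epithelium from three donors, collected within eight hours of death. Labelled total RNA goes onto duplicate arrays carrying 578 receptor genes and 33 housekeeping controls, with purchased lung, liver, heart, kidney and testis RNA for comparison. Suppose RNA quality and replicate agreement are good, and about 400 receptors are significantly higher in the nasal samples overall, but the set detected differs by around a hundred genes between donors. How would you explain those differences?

The first consideration is whether the bank supplied true olfactory epithelium. In adults it is patchy and interspersed with respiratory epithelium, and good RNA quality says nothing about cell identity. However, tissue lacking sensory neurons would not plausibly show enrichment of about 400 receptors. To explain the donor differences, a failed dissection would have to leave one sample with a collapsed receptor signal, which is much more drastic than a hundred changed calls among several hundred. Wrong tissue is therefore unlikely.

Smaller differences in neuron content remain plausible and interact with the detection limit. Each neuron expresses essentially one receptor, so each transcript is scarce in bulk RNA, and a modest change in abundance can move a gene across the cutoff. Neuron dilution would tend to make one donor's list a subset of another's, tracking markers such as OMP and GNAL. Differences in particular receptors would instead give substantial gains and losses in both directions.

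The survey would thus be a credible measurement of olfactory epithelium, with donors sharing a large core of receptors. The likeliest explanation for the remainder is variation in the abundance of neurons expressing each receptor, reflecting genotype, age, exposure and sampling position, magnified by yes-or-no scoring of weak signals. An undetected receptor need not be switched off. Comparing continuous intensities after adjustment for neuronal markers, then confirming the largest differences by quantitative RT-PCR, ideally in a second piece of tissue, would identify those that belong to the individual.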